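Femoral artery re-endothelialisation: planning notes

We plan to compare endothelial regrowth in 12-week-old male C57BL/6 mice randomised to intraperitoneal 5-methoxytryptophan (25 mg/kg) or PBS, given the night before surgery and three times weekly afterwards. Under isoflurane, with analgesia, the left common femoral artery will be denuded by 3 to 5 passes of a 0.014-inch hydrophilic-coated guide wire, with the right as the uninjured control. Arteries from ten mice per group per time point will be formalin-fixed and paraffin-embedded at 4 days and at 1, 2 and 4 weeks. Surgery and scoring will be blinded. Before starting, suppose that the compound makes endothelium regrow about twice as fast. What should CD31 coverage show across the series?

If this series misled me despite good staining in the right arteries, I would first ask whether the left ones had really been stripped. An uninjured control cannot show that, and surviving endothelium would resemble regrowth. Could a slippery hydrophilic wire spare it? At about 0.36 mm, the wire is as wide as or wider than a mouse femoral lumen, so three to five passes should denude it well. Small remnants would affect both randomised groups, and a few arteries collected immediately would confirm the baseline.

Next I would ask whether everything CD31-positive is endothelium. Platelets and some leukocytes carry it and adhere to denuded wall. That could inflate the four-day reading, but it is unlikely to hide a twofold difference at later times if I count only flat, nucleated lining cells, with ERG staining for doubtful sections.

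Finally, regrowth advances from the ends of the injury, so I would section at fixed distances from a landmark. With that, the sampling times should span the weeks that repair normally takes.

I therefore expect treated coverage to rise earlier, resembling control coverage at twice the elapsed time. As a rough illustration, control versus treated might be 10% versus 20% at four days, 25% versus 50% at one week, 50 to 60% versus 85 to 95% at two weeks, and near complete in both at four weeks. The clearest separation should come at one to two weeks, with uninjured arteries fully lined throughout. Late convergence would be the expected ceiling, fully consistent with faster regrowth.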